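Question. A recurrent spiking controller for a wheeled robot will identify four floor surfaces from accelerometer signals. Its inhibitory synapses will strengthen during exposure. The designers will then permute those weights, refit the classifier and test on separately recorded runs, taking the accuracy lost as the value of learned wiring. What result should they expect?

Model answer. Leakage between training and test data is the usual concern, but the runs are separate.

More important is the assumption that an alteration changes just one thing. Shared parts make collateral failures likely, and these get mistaken for the intended effect. Thus a fluorescent protein stripped of lysines to escape degradation also accumulates poorly, possibly from misfolding.

Here, permutation may also leave strongly driven neurons insufficiently inhibited, probably unsettling the network as in simulations. I would suspect a steep drop that overvalues the wiring.

Such a drop cannot show that learned connectivity was necessary. The designers should test a never-trained controller, drawn from the initial weight distribution, with inhibition scaled to the final excitation/inhibition balance. They should confirm similar firing statistics and refit its classifier. If balance explains the improvement, this controller should recover nearly all of it.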